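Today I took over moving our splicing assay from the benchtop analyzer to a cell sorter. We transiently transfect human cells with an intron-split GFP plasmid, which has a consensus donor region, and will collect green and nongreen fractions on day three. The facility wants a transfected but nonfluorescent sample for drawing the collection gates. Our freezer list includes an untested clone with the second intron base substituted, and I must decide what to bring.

I should expect that freezer clone to light up plenty of cells. One donor substitution can wreck a natural gene, but an overexpressed reporter with consensus flanks tolerates it, whichever instrument reads it. Drawing my gate above that sample would discard real positives.

I will add a second hit by substituting the first intron base too. Spoiling the consensus at positions three to six is my fallback. Since few constructs support this rule, I will first cotransfect a marker and verify that my new clone looks like marker-only cells in the green channel.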